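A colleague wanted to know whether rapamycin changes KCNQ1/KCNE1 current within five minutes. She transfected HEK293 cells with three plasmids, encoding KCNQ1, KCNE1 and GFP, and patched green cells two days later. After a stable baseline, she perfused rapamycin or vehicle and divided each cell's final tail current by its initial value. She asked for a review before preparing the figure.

Her normalisation is appropriate. A pre-rapamycin baseline becomes suspect when cells express a recruitable lipid phosphatase such as Pseudojanin. That enzyme works before recruitment and, especially with its membrane anchor, can remove most KCNQ1/KCNE1 current before recording begins. Experience differs between laboratories, so anyone using it should check uninduced current density against phosphatase-dead controls.

Her cells received only the channel subunits and GFP. They contain no introduced phosphatase, and treatment starts when the drug reaches the bath. The initial current is therefore a true untreated reference, and a dead-enzyme group would have nothing to control for.

She should go ahead with the after/before ratio for each cell, using the same voltage step and elapsed time throughout. She should then compare rapamycin with vehicle, which accounts for ordinary rundown, and apply the same seal and series-resistance criteria to both groups. The figure should show individual ratios and the difference between group means with its confidence interval. That difference estimates the acute effect of rapamycin.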